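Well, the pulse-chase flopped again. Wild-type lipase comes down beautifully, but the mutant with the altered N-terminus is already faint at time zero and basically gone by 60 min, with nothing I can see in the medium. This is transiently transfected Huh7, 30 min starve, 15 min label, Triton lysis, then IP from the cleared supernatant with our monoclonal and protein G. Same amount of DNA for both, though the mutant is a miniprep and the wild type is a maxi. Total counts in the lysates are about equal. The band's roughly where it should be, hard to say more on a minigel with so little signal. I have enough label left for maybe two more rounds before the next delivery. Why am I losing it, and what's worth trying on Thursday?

My best bet is proteasomal degradation, because the altered N-terminus either impairs ER import or causes misfolding. Next come aggregation into the Triton pellet and a weakened monoclonal epitope. The miniprep could explain the faint start, but not the decay.

Before Thursday, transfect matched, endotoxin-free preps with a little GFP plasmid. Blot supernatant, pellet, unbound IP fraction and medium using a polyclonal or tag antibody, with and without 10 µM MG132 for four hours.

- Rescue by MG132 points to degradation.
- Mutant in the pellet means you need SDS lysis.
- Mutant left unbound means you should change the IP antibody.
- Normal levels throughout implicate the old miniprep.

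On Thursday, spend one round on wild type and mutant, with and without MG132 from the starve onwards. Keep the 15 minute pulse and chase for 0, 20 and 60 minutes. Lyse in 1% SDS, heat, shear and dilute tenfold into Triton buffer, provided your antibody binds denatured lipase. Otherwise, keep Triton and blot the pellets.

Treat half of each time-zero IP with Endo H and run a longer gel. If wild type shifts and the rescued mutant doesn't, suspect failed import, while a shift in both suggests ER-associated degradation. Save the last round until you've seen that result.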